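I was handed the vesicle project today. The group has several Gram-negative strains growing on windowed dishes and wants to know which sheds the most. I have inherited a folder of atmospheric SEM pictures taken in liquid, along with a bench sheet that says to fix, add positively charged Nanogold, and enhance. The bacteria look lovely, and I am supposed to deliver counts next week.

What would make a vesicle visible here? Its negative charge should attract gold, but such a small object probably collects too little. I could count this whole folder carefully and still miss the biggest producer. I need to stain the membrane itself, so I'll book two days and the hood.

After enhancement, I'll rinse with 0.15 M cacodylate and 2 mM calcium chloride, pH 7.4, then give the dishes 20 minutes of 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer. Twenty minutes of filtered 1% thiocarbohydrazide will anchor the next layer, which is 2% aqueous osmium for 30 minutes. Then come 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for 2 minutes. Water washes follow every stain.

Since the evidence covers just one species, I want purified vesicles prepared both ways, plus stained medium alone so I can recognize precipitate. My counts will reach only about 2–3 µm from the window. If the group means total shedding, I'll have to measure the supernatant too.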